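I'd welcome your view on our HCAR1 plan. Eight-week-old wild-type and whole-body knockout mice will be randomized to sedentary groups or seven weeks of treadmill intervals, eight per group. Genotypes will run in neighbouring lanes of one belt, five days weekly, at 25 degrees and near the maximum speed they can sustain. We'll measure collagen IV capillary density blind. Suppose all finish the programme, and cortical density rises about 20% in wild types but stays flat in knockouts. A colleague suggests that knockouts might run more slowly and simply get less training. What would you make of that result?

The colleague's explanation requires the knockouts to do substantially less work, so the first thing to examine is the belt. It imposes the same speed, slope and duration on neighbouring lanes, and every mouse finishes. A knockout could fall behind only by repeatedly drifting back and resting, and it would have to miss a large part of seven weeks' running to lose the whole response. That would be conspicuous. If knockouts have a lower maximum speed, the shared pace is relatively harder for them, which is the opposite of undertraining.

The apparatus also supplies noise, confinement, handling and whatever prompting keeps mice running. These accompany exercise in both genotypes, as do lane surfaces and cleaning odours. Weaker runners might receive more prompts, and stress could blunt vascular growth, but abolishing it would probably take a marked, persistent difference. Nothing described suggests one, and a log of prompts and rests would reveal it.

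The remaining steps are fixation, sectioning and staining. Fixative shrinks tissue and can mask collagen IV, while the antibody labels basement membrane whether or not a vessel carries blood. To create this pattern, those effects would have to single out trained wild types. An artefact from shrinkage alone would need roughly 9% extra linear contraction in that group for counts per area, which is implausible with common processing.

The result would therefore support a requirement for HCAR1 in the training-induced rise in cortical capillary density, provided the genotype-by-exercise interaction holds and sedentary densities are comparable. Slower running is not a persuasive explanation on a shared belt. Because the knockout is whole-body, the experiment does not establish whether the receptor acts at brain vessels or elsewhere.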